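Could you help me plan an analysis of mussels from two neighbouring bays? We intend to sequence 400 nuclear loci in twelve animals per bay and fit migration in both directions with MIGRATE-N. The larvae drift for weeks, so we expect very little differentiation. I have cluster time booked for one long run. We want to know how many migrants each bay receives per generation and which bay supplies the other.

Book three runs with different seeds, and name a source bay only if the direction survives the steps below.

In two-way G-PhoCS models of Heliconius butterflies and of simulated populations, runs on identical data disagree on the amount and direction of gene flow once it exceeds roughly one effective migrant per generation. Whether MIGRATE-N does the same with mussels is unsettled. Your bays could well be in that range, however, and one posterior cannot show whether a second run would contradict it, so start here.

1. Keep the loci, model, priors and chain length identical across the three runs, changing only the seed.

2. Convert each run separately. For diploid nuclear loci, Nm(A to B) = M(A to B) × θ(B) / 4, where M is the mutation-scaled migration rate and θ(B) is the receiving bay's mutation-scaled population size. Use θ(A) for the reverse direction.

3. Tabulate all six estimates with their credible intervals. Check whether the amounts match and the same bay comes out as the main donor. This comparison matters most, so do not pool the chains first.

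4. If the runs agree and both directions are below about 1, report them as usual.

5. If Nm is higher and the runs agree on a direction, simulate data matching your loci, sampling and estimated history, once with one-way migration and once with equal exchange. Analyse these with your own settings. The first must return the correct direction, and the second must show no false imbalance.

6. Corroborate extensive exchange with near-zero FST or a site-frequency-spectrum model. If a table needs one figure, give the highest Nm across runs and call it a maximum.

If Nm exceeds about 1 and either the replicates or the simulations fail, write that gene flow between the bays is high and that its precise amount and direction are unresolved.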